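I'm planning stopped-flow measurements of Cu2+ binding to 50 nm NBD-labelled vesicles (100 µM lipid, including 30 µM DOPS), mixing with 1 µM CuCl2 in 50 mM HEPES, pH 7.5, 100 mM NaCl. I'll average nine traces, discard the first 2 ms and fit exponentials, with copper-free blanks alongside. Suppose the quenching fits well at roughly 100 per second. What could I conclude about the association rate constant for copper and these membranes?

My first step would be to divide the rate by the concentration of sites. Taking these as concentrations after mixing, 100 per second gives about 1 × 10⁶ M⁻¹ s⁻¹ per total lipid, or roughly 6 × 10⁶ per outward-facing DOPS. Sites are in reasonable excess, and the 7 ms half-time leaves most of the decay visible after 2 ms.

But what form is the copper in? HEPES is often treated as non-coordinating, yet it binds Cu2+ weakly, and here it is in 50,000-fold excess. With about 25 mM in the basic form, an association constant of only 40 M⁻¹ would tie up half the copper. Plausible values are roughly hundreds to a thousand or so, which would leave only a few percent to perhaps a tenth free. Hydroxide and chloride take a further share. If the free ion is the reactive species, the observed rate falls in proportion, while any direct delivery from the buffer complex has its own rate constant. Rapid exchange would still give a clean exponential, and copper-free blanks would reveal nothing.

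Could I simply correct for this? At roughly 20,000 lipids per vesicle, I have 5 nM vesicles and an apparent constant of 2 × 10¹⁰ M⁻¹ s⁻¹ per vesicle, against a diffusion limit near 10¹¹. A tenfold or larger correction would reach or exceed that limit, so complexed copper probably helps supply the surface, and simple scaling would be unsafe.

I would report about 10⁶ M⁻¹ s⁻¹ per lipid only as an apparent constant in 50 mM HEPES at this pH and salt concentration. The free-ion constant is probably considerably higher. I would vary the lipid concentration to confirm a linear dependence and separate association from dissociation, then repeat at several HEPES concentrations, with pH and ionic strength fixed, and extrapolate towards zero buffer.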